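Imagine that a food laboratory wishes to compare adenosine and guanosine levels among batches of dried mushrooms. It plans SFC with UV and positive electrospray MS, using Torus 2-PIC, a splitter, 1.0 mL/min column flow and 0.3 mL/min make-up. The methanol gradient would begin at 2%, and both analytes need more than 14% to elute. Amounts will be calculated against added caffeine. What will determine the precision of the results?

Each result is proportional to R = A/S, where A is the analyte area and S is the caffeine area. For independent errors,

RSD(R)² ≈ RSD(A)² + RSD(S)².

From a 2% start on this system, caffeine's RSD is about 15%, despite make-up flow and stable retention. If that carries over to mushroom extracts, which needs checking, even a perfectly measured analyte yields a ratio with about 15% scatter.

The term to shrink is therefore RSD(S). Caffeine elutes at low modifier levels, whereas the analytes need over 14%, so raise the start to about 10%. That this steadies S without costing separation is so far a matter of informal observation.

To test it, inject one extract six times per start and compare UV and MS area RSDs for caffeine and adenosine. Injection errors reach both detectors, so scatter in caffeine's MS area alone points to the MS end.

Why should that area fluctuate? The likeliest explanation is that a stream of mostly CO2 makes the spray pulse. If RSD(S) falls and the nucleosides stay resolved, measure the batches from 10%.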